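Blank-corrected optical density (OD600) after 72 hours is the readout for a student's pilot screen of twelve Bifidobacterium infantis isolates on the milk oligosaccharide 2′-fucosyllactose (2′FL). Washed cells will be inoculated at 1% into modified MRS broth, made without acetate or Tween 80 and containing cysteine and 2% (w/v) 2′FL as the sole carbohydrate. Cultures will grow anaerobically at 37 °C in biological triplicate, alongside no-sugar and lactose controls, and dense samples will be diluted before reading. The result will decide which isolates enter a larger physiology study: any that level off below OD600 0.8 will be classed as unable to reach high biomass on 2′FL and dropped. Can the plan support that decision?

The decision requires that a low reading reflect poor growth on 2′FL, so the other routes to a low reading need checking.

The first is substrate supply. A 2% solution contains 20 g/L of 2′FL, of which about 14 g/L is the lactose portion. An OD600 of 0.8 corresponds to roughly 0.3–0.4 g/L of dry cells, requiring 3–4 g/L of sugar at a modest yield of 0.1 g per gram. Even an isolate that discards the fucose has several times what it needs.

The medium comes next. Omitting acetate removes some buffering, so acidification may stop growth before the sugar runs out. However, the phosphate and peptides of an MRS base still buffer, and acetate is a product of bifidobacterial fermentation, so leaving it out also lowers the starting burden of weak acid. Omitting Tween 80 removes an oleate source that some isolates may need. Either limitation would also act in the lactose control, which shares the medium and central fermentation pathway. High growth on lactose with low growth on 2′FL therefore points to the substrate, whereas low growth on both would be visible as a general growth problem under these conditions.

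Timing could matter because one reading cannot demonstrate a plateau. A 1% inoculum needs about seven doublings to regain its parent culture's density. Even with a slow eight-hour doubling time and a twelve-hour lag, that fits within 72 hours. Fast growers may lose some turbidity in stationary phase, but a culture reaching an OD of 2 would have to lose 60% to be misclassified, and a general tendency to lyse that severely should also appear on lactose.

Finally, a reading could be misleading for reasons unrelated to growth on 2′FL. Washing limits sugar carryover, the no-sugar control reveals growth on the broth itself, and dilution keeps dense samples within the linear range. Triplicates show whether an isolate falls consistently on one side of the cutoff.

These checks suggest that the reading will fairly describe growth at 2%. The decision, however, concerns the ability to reach high biomass on 2′FL at all, so it matters whether another concentration would give more. Showing that carbon is sufficient does not show that a surplus has no cost, and a cost peculiar to 2′FL or its preparation would be absent from the lactose control.

Argument can expose that assumption but cannot say whether it fails. Experimental evidence from B. infantis indicates that it can: cultures given 2% 2′FL may finish at little more than half the density of those given less than 1%. The observation has a narrow base and remains unexplained, so its reach among these twelve isolates has to be measured. An effect of that size could nevertheless move an isolate across the 0.8 threshold, with tight triplicates lending confidence to the wrong classification.

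The plan therefore cannot support exclusion as designed. The student should add cultures at 0.2, 0.4, 0.6, 0.8, 1 and 1.5% 2′FL, holding inoculum and medium strength constant, and grade each isolate by its highest final OD. A peak close to the threshold should be repeated independently before that isolate is dropped.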